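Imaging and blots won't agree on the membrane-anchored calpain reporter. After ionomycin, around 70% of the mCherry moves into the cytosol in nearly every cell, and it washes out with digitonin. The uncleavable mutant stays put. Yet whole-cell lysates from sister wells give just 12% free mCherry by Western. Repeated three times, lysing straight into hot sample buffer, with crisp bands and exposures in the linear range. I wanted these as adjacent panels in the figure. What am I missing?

My best bet is that the blot undercounts the product, since your mutant and digitonin controls make the cleavage convincing. Free mCherry can give severalfold less signal per molecule than its parent fusion, even with crisp bands and linear exposures. At equal loading, see whether the precursor falls by about 70% against untreated cells, and probe the anchor side if you can. Poor transfer or retention may be responsible, so try 0.2 µm PVDF, 20% methanol and a shorter transfer, with a second membrane behind to catch escapees.

Next, check that band's identity. Heating partly breaks mCherry at its chromophore, giving a piece near 20 kDa, and with a small anchor, the real product could be hiding beside the precursor. If your band also appears in untreated cells or the mutant, suspect this.

The quickest test for both is to lyse in SDS buffer with 10 mM EDTA, skip heating, and scan a 12 to 15% gel for mCherry fluorescence. Run soluble mCherry, the mutant and digitonin supernatant alongside, because folded proteins migrate anomalously. A result near 70% gives you your panel. If you show the Western, label its 12% as share of signal, noting that cleavage may be much higher.

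If the scan also gives 12%, check the medium and washes, since ionomycin can make cells leak or detach. Otherwise, a few very bright, poorly cleaving cells may dominate the lysate, so sum intensities across unsaturated fields or express less reporter. Match ionomycin timing, calcium and temperature between wells, too. As a fallback, pair the images with fluorescence measured in digitonin supernatant and pellet.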